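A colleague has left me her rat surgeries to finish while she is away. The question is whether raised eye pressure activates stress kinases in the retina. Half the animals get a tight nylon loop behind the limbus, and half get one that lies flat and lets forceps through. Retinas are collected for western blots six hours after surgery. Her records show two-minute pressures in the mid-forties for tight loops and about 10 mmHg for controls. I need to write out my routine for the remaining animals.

A flat control loop would concern me if the rats were going to wear it for weeks, because it can apparently tighten and raise pressure by weeks three to five. These retinas come out at six hours, long before that could develop. Her control is appropriate, and keeping it lets me combine my animals with hers.

1. I will follow her random allocation and mix both groups within each surgery day, so that day-to-day variation affects them equally.
2. I will record baseline pressures with the tonometer she used, under the same conditions.
3. Using her anesthesia and analgesia, I will run 8-0 nylon through five or six subconjunctival anchors, 1.5 mm behind the limbus, and secure a slipknot with three simple throws.
4. For controls, I will lay the thread flat without indenting the globe. For the pressure group, I will draw it in until forceps no longer slide under easily.
5. At two minutes, I will look for a spike near 45 mmHg in tight eyes and a value near baseline in controls. A high control reading would suggest that I had constricted the eye while tying, and I will handle it under the existing exclusion criteria.
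6. I will measure again just before collection to document each eye's pressure at the end of the exposure.
7. I will stagger the operations so that every retina is taken at six hours, then freeze the tissue promptly and lyse it with protease and phosphatase inhibitors.
8. I will code the samples, put both groups on every gel, and express each phosphorylated kinase relative to its total protein.

The analysis is then the planned comparison of tight against control, with each rat counted once and any exclusions listed. I can start with the protocol as she left it.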